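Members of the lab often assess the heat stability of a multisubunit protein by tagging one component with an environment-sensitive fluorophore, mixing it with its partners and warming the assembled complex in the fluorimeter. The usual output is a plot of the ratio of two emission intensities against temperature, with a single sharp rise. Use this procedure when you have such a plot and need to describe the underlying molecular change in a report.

Dissociation has no fixed spectral direction, because a subunit creates its own environment for a fluorophore. Assuming that blue means buried and red means released can therefore reverse your conclusion. AEDANS on myosin essential light chain, for instance, can turn bluer when freed, though that is one sparsely characterized system.

1. Measure the tagged component both unassembled and assembled, cold and in one buffer. Everything else depends on this reference, which gives the sign and size of a dissociation signal.
2. Set that difference beside the thermal change. Agreement makes dissociation the leading candidate, whereas no difference, or an opposite one, demands another cause.
3. Warm the unassembled component to see whether its own unfolding could generate the rise.
4. Move the tag to sites near and far from the interface, if possible. Similar transitions favour wholesale unfolding or release over one broken contact.
5. Seek physical support by cooling aliquots from the ramp, spinning them for 20 minutes at 140,000 g and running the soluble fractions on gels. A component that stays dissolved without its partners has probably been released. Do not time release this way, because pelleting depends on the partners aggregating.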